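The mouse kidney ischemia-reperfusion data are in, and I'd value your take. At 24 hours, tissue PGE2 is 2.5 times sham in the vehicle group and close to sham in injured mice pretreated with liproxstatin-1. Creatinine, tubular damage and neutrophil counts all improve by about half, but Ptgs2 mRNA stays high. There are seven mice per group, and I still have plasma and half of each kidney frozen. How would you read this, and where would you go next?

My read is that liproxstatin protects the kidney and lowers PGE2 downstream of Ptgs2 transcription. Ischemia and the remaining injury can keep the transcript high, while PGE2 output also depends on free arachidonate and the peroxides that activate COX. Less of those is my best bet, followed by fewer infiltrating cells or less COX-2 or mPGES-1 protein. This fits ferroptosis, but doesn't show that dying tubules make the PGE2 or that it is harmful.

Plot PGE2 against creatinine within each group first. Then powder the frozen halves under liquid nitrogen and aliquot, so every assay gets the same mix of cortex and medulla. I'd work in this order:

1. Run targeted LC-MS for prostanoids, free arachidonate and F2-isoprostanes, extracting cold with BHT and indomethacin to limit formation in the tube. Lower isoprostanes support reduced peroxidation. A fall in all prostanoids points to substrate supply or COX activity, while a selective PGE2 fall points to its synthase or breakdown.

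2. Blot for COX-2, mPGES-1 and 15-PGDH. Persistently high COX-2 with low prostanoids favors restricted activity, while preserved 15-PGDH suggests that healthier tubules clear PGE2 better. Add 4-HNE adducts if LC-MS isn't available.

3. Stain your histology blocks for COX-2, 4-HNE and myeloid markers to locate the likely source, particularly in the outer medulla.

4. Use the plasma for urea and KIM-1 or NGAL. Skip plasma PGE2, which clears rapidly and is prone to collection artifacts.

For the next cohort, add sham plus liproxstatin and sample at about 3 to 6 hours as well as 24, powering it from your current variance. Judge the PGE2 rescue against those treated shams, because if the drug also lowers basal PGE2 in kidney, a value near untreated sham could hide a rise with injury. Lower PGE2 before neutrophil counts diverge would argue against infiltration as the explanation. Dosing at reperfusion is the useful addition if your aim is treatment. If it is PGE2's role, give a COX-2 inhibitor with and without liproxstatin, and lean on histology because COX inhibition can itself reduce filtration.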